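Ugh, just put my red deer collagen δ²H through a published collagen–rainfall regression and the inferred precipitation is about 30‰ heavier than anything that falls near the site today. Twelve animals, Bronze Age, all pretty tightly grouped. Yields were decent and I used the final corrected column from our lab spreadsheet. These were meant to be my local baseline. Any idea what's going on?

Most likely your corrected column and the regression are on different measurement scales. Check whether the regression used total or non-exchangeable hydrogen, and which equilibration method and standard values. The keratin standards CBS and KHS were revised upwards by roughly 40‰ and 20‰ in 2017, enough to explain this. Recalculate one deer from raw data on the regression's scale, watching for a correction applied twice.

Look at the spreadsheet's exchangeable fraction too. Collagen equilibrated online at 60°C may exchange only about 6%, so assuming 20% inflates results if the water was isotopically lighter than the collagen. Labs differ, so measure yours with two waters.

Next, check that the equation is the right way round, suits deer, and predicts the rainfall you're comparing against. Growing-season rain is often 10–20‰ heavier than the annual mean.

If all that holds, run a few modern local deer alongside yours. A shared offset suggests a poorly fitting regression, perhaps through leaf-water enrichment. Climate alone is unlikely to give 30‰.

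Your twelve can still serve as a baseline for comparable collagen measured the same way, without converting to rainfall.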